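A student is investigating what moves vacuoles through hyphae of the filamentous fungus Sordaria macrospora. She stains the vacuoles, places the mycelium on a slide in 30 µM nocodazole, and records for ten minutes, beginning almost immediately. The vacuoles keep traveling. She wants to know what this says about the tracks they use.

**Can she rule out microtubules?** She cannot, because a yeast-level dose may leave working bundles. In the related Podospora anserina, bundles tolerate 175 µM, and immediate disassembly needs approximately 350 µM.

**What should she do next?** Using a 33 mM DMSO stock, she should treat fluorescent-tubulin hyphae with roughly doubling doses from 30 to 350 µM, alongside solvent controls. She should score vacuoles at the lowest dose that eliminates bundles before filming.

**Why not simply adopt 350 µM?** That value has narrow support, and reports from other labs conflict. Sordaria might need much less, so she must check.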